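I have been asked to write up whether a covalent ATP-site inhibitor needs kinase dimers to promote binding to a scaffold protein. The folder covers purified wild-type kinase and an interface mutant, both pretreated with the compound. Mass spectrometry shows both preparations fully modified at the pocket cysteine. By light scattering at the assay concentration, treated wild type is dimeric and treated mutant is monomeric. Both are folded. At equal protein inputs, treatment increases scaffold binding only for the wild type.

My question is whether the mutant could simply be carrying less drug. That happens when an interface substitution also weakens inhibitor binding and the dose leaves pockets empty. Here, though, both preparations are fully and covalently occupied, so affinity cannot explain the difference, and further binding titrations would add nothing.

I will make the ordinary comparison, subtracting each protein's untreated signal and comparing the increases across replicates. The mutant carries the drug, stays monomeric and fails to respond. I will write that the data support a requirement for dimerization with this compound.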